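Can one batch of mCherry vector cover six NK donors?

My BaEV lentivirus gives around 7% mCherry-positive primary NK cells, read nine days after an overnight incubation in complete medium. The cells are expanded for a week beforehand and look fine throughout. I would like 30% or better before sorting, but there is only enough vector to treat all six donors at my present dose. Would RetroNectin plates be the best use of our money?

Buy methylcellulose instead. Complete medium is runnier than is ideal for this job, and bringing it to 3 cP can multiply reporter-positive cells about five to eight times with no apparent cost in survival. RetroNectin does less, and combining them is unnecessary.

Calibrate your polymer at 37°C, then use stock volume = final well volume × target concentration / stock concentration. Leave cells and vector in it for 24 hours before washing. More polymer is not better, and your BaEV envelope matters because NK cells carry its receptors. Donor-to-donor evidence is sparse, so test one split sample first.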